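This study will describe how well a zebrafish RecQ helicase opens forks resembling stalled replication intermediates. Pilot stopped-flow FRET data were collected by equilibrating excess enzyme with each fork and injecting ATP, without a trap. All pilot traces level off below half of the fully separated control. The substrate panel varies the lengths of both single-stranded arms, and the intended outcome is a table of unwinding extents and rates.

The primary analysis will compare two mixing orders on each fork. The pilot protocol alone is insufficient, because exposing a helicase to DNA before ATP can conceal around half of its attainable yield. Whether this extends from yeast Hrq1 to the fish enzyme is unknown.

One arm will preincubate enzyme with DNA and start with ATP. The other will preincubate enzyme with ATP and magnesium and start with DNA. Both will use five minutes at the same temperature, with final concentrations of 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

We will fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], retaining the second phase only when needed, and compare A1 + A2 and the rates between arms. Isolated monomers will also be tested both ways, since an effect need not depend on breaking up oligomers. An ATPase-dead mutant must show no gain.

Where the arms agree on a low plateau, we will assess reannealing, enzyme decay and ATP exhaustion. Every table entry will specify substrate, mixing order and turnover regime.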